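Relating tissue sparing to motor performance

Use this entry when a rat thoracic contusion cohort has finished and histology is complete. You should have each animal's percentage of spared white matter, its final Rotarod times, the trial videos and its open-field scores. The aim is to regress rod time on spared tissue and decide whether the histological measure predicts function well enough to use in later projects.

Rod zeros arise both when rats cannot stay on and when they never try. Refusals from well-spared animals can flatten your slope.

1. Before viewing histology, define trying as forepaw grasp plus effort, and fix the rules below, so results cannot steer exclusions.
2. Have two blinded raters classify every video, because this definition is unvalidated.
3. Regress using attempted trials, retaining their zeros, which represent real disability. Leave refusals missing.
4. Refit with refusals at zero and report both slopes and refusal counts, since unwillingness may track damage.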